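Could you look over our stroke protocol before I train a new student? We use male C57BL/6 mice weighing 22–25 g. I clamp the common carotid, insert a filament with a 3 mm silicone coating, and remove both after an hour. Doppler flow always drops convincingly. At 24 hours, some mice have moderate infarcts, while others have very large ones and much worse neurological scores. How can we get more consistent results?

Two sizes of lesion can arise when the same operation meets two kinds of anatomy. In about half of these mice, the posterior cerebral artery has no basilar supply. Your clamp can then infarct the hippocampus and thalamus as well, roughly doubling the damage without any warning from your Doppler probe.

Teach your student to leave the common and internal carotids unclamped throughout occlusion, as follows.

1. Retract the hyoid gently rostrally, ligate and divide the occipital artery, and draw the posterior digastric belly laterally.
2. Ligate the external carotid twice and divide between the ties.
3. Put a releasable tie on the pterygopalatine artery to limit collateral flow.
4. Control bleeding with stump sutures and insert a 0.23 mm filament with a 1.5 mm coating. Longer coatings can obstruct the posterior artery.
5. Advance until flow falls by over 80%, and secure the filament.
6. After 60 minutes, withdraw it, close the stump, and release the tie.

The benefit has not been consistent across laboratories, so compare posterior sections before and after the change.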